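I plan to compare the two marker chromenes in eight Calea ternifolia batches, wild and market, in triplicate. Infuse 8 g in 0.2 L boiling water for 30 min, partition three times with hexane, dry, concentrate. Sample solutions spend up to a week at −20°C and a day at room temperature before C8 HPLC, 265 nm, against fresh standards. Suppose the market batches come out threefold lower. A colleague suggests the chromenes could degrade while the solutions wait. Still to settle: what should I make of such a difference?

Starting at the leaf, only part of each chromene will enter the water. Some stays in the spent herb, some may leave with the steam, and a little more is left behind in the partition or lost during concentration. Three hexane extractions should recover these fairly lipophilic compounds consistently, and common handling losses largely cancel in a ratio. The infusion step is more dependent on the material, since stem content and fragment size affect what is released. Your number therefore describes what each batch delivers into a tea, which need not equal its total content.

Then comes the wait your colleague mentions. Chromenes can oxidise or react in light, and fresh standards would not correct for that. But to create a threefold gap, the market solutions would have to lose two-thirds of their chromenes while the wild ones lost none, or more still if both decayed. A week at −20°C and a day at room temperature, capped and out of strong light, are mild conditions for compounds that have just survived boiling water. Any modest loss should also affect both groups similarly. Interleaving the injections and reinjecting an early vial at the end would cheaply confirm this.

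I would read the threefold difference as real: these market batches yield about a third as much of the marker chromenes on infusion as the wild ones. Degradation in the waiting solutions is a very unlikely explanation. The cause more probably lies in the herb itself, such as its origin, plant parts, drying or time on the shelf, which this comparison won't distinguish.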